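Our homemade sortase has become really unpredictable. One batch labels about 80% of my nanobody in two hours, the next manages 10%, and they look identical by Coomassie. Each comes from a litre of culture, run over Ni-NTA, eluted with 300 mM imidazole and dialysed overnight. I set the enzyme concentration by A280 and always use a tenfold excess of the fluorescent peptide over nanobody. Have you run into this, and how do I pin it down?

Batch variation is a familiar sortase problem, and I'd first suspect oxidation of the catalytic cysteine, which Coomassie won't show. Test a good and a bad batch side by side with the same nanobody and peptide stocks:

1. Pretreat with 1 mM neutralised TCEP for 30 minutes. Rescue points to oxidation, so include 0.5 mM in future preps.

2. Pretreat with 1 mM EDTA, desalt, and restore calcium. Leached nickel can inhibit the enzyme and promote oxidation, so if this helps, add EDTA to the first dialysis.

3. Desalt both into 50 mM Tris pH 7.5 with 150 mM NaCl, then remeasure the concentration. Residual imidazole and nucleic acid can inflate A280, and an A260/A280 much above 0.7 suggests the latter. Equal bands from equal nominal loads would rule this out.

4. Supply 5 to 10 mM calcium chloride unless your variant is calcium independent, and avoid phosphate, which precipitates it.

Sample at 15, 30, 60 and 120 minutes, because a very active batch can peak early and then hydrolyse the product. Also try both batches together, since suppression of the good one suggests an inhibitor or protease.

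If nothing rescues it, remake the enzyme with reductant throughout and same-day gel filtration. Freeze single-use aliquots in 10% glycerol, and dose future batches by activity against a saved good one.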